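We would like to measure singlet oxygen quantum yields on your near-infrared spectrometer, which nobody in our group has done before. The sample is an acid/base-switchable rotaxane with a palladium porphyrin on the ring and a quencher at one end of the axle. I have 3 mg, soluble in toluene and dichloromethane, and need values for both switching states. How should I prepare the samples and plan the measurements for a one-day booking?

Measure the 1270 nm phosphorescence against a standard in air-saturated toluene. Tetraphenylporphyrin is convenient, with a yield of roughly 0.7, though you should cite the exact value used. Toluene avoids the acid that dichloromethane can generate under irradiation, and 1 mg should be ample.

1. Beforehand, confirm that switching works in toluene, since tight ion pairing can alter it. If it fails, use freshly purified dichloromethane throughout. Establish the acid and base doses at optical concentration, and confirm the available excitation wavelengths and whether lifetime measurements are possible.

2. Bring foil-wrapped stocks, stoppered 1 cm quartz fluorescence cuvettes and, ideally, the porphyrin ring without the quencher. Use minimal base, or a resin you can filter off, because amines quench singlet oxygen. Keep acid away from the standard.

3. Allow the first hour for detector cooling and the standard. Excite where the Q bands overlap, around 520 nm, and scan 1200 to 1350 nm with wide emission slits and a long-pass filter near 1000 nm. Then keep all settings fixed.

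4. Spend the morning on the standard and first state, using four absorbances between 0.02 and 0.1 plus a solvent blank. Check absorption before and after for bleaching.

5. After lunch, measure the second state, switch one sample back, and repeat the standard. Give the free ring the same reagents to expose effects unrelated to shuttling. Finally, purge one sample with argon, which should remove the band.

6. Plot the baseline-corrected band area against the fraction of light absorbed. Your yield is the standard's yield multiplied by the ratio of sample slope to standard slope.

That calculation assumes equal singlet oxygen lifetimes. With pulsed excitation, check for about 30 µs in each toluene solution, and divide each area by its lifetime if they differ. If the quenched state gives no signal, report an upper limit. Oxygen saturation may strengthen it, but also changes the yield by competing with your quencher.

If the intended on state is the weaker one, or both are dark, confirm the ring position by NMR before concluding that switching failed. A flexible axle may fold and bring the quencher against the porphyrin even with the ring at the far station.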